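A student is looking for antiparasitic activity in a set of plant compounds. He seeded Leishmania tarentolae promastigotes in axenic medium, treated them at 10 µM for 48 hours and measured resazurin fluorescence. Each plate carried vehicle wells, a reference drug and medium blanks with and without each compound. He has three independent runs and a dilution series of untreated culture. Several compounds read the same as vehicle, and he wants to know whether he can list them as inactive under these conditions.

Begin with the source of the light. Living cells reduce resazurin to fluorescent resorufin, so within the linear range a well gives

F = B + aP + bH,

where B is background, P and H are the numbers of parasites and host cells, and a and b are their signals per cell.

In a culture such as Theileria-transformed leukocytes, bH dominates. The reading then reflects P only so far as losing parasites changes the host. Those leukocytes can keep dividing for days despite a parasite loss comparable to that caused by buparvaquone, so an unchanged F leaves activity undetermined, and parasite nuclei have to be counted.

This student's culture is axenic. With H = 0, the expression becomes F − B = aP, and the signal already comes from the parasite. Dividing a treated well by a vehicle well gives relative parasite metabolic activity, the usual measure of viability. The ordinary analysis follows.

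1. Use the dilution series to check that the vehicle wells lie in the linear range.
2. Compare blanks with and without compound to detect interference, and subtract the matching blank from each reading.
3. Calculate inhibition on each plate as 1 − (corrected treated signal / mean corrected vehicle signal).
4. Check that the reference drug separates clearly from vehicle.
5. Set a hit threshold from control scatter, for example a signal three standard deviations below the vehicle mean.
6. Compare the three runs, take reproducible hits into dose-response testing, and repeat any compounds with conflicting readings.

He can list the compounds that consistently match vehicle as inactive in this assay against L. tarentolae promastigotes at 10 µM over 48 hours. That statement covers the species, stage and exposure he tested, and it needs no additional imaging screen.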